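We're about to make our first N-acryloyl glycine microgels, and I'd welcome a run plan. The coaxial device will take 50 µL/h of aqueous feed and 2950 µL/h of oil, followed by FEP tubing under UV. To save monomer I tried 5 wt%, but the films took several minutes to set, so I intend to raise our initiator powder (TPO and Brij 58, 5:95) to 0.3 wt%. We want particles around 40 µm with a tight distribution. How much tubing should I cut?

The 5:95 ratio matters most here, because your proposed dose adds almost 0.3 wt% surfactant. Interfacial tension will fall, favouring a jet and a broad spread of undersized particles. A third of that dose can already spoil uniformity, and no tubing length repairs it. Your slow films point to dilute monomer.

Raise the monomer to 25 wt%, near pH 3 and free of calcium, where films should set in seconds. Then lower the powder by factors of ten on the photorheometer, stopping at the last level that gels every time. If you must skip that, use 0.001 wt%. For 5 g of feed, that means 50 mg of a stock containing 10 mg powder in 10 g water.

Your flows total 3 mL/h, so illuminate 1 mL of tubing for a 20-minute passage. Allow more if the film needs over two minutes to gel.

The safe upper loading isn't established, so watch for steady dripping and check that roughly 100 particles in oil give a CV under 10%. Should FTIR show leftover monomer, extend the tubing first.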